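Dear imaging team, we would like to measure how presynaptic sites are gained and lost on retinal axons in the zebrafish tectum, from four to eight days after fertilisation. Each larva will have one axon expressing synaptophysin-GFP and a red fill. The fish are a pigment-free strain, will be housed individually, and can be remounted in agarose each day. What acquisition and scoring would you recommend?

Dear colleague, the usual concern is that pigment will obscure the axon as the fish grow, but your strain takes care of that.

We would think harder about recognising an object after a gap in observation. When anything unmatched is declared new, misplaced ordinary objects pad the list of discoveries. Genome searches for new copies of the Alu repeat suffer from this, since DNA fragments of unusual length can make an existing copy look like a fresh insertion nearby.

In your axon, an existing punctum that slid along a branch would supply a false gain and a false loss, exaggerating remodelling. In developing mouse cortex, puncta move, split and merge within minutes. Large ones move too, so daily matching overestimates turnover even after size filtering, probably most at younger ages. That is grounds for suspicion in fish, and movies will let you check.

Take one daily stack covering the same anatomical volume, count with fixed settings, and report net density change. Bear in mind that balanced gains and losses leave this unchanged. For individual puncta, start with stacks every 30 seconds for up to 30 minutes at each age. Measure displacement against the jitter of stationary puncta, and score splits and mergers separately. Keep individual tracking within those movies unless travel beyond a proposed matching radius proves negligible.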